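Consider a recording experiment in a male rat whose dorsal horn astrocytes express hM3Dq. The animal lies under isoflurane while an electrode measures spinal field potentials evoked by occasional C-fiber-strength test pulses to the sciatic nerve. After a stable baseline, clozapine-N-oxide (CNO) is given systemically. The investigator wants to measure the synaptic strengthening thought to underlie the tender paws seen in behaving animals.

Start from what reaches the cord. A moving rat supplies continual low-threshold Aβ input, whereas an anesthetized, untouched rat supplies little. Astrocyte Gq activation appears to strengthen nociceptive synapses when this input accompanies it and to weaken them otherwise. It follows that CNO alone should depress these potentials for hours. To obtain potentiation, replace the missing input by pairing CNO with sciatic stimulation at 50 Hz, using 0.1 ms pulses for five minutes, at an intensity recruiting only Aβ fibers. Express responses relative to baseline, and confirm that stimulation alone changes nothing.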